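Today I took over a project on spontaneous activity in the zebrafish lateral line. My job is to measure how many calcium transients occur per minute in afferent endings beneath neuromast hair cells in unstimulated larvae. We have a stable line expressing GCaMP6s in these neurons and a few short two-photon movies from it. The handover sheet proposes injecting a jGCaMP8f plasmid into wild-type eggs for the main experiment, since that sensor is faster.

My count will depend on how much light each ending supplies. Injected DNA expresses unevenly, and in a faint ending small transients will be lost in photon noise. I would then score an active ending as quiet, and dividing by the number of labelled endings would fix nothing.

The warning comes from the young mouse cochlea, where virally delivered jGCaMP8f can show something like a tenth of the activity visible with transgenic GCaMP6. Low expression is only the likely cause there, and I cannot assume the same gap for a plasmid in fish.

I will therefore take the baseline from our stable line, after confirming that its endings are bright in living larvae. I will record at least five minutes per field, calculate (F − F0)/F0 against baseline fluorescence F0, and divide accepted peaks by recording time. A few injected larvae can be imaged at the same settings. For both groups I will plot rate against resting brightness and noise. Until the plasmid matches the line, I will regard its rates as minimum estimates.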